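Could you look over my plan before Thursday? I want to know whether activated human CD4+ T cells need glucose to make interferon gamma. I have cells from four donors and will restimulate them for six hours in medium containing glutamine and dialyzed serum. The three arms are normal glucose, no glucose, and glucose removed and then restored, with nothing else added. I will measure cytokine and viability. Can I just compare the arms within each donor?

Yes, compare cytokine per live cell within donors. Extra controls are needed when a transporter inhibitor supplies the restriction. In these cells, WZB117 can depress respiration from 1 µM yet stop glycolysis only near 100 µM, possibly leaving no selective dose. Labs disagree on this, so anyone using it should titrate against both pathways.

Your arms differ only in glucose, so there is no drug to act off-target. Go ahead on Thursday. If withdrawal lowers cytokine, add-back restores it and viability holds, you can conclude that production depends on glucose under these conditions.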